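Dense SPR surfaces can understate affinity for a cleavable ligand

In surface plasmon resonance (SPR), it is routine to amine-couple a protein at one density, fit a 1:1 model and report the KD as the true affinity. That is unsafe for a protein that oligomerises around its ligand and cleaves it. With a nuclease that stacks around cyclic tetra-adenylate (cA4), a dense surface makes binding look about 50-fold weaker, even though stacking might be expected to tighten it.

Lower the immobilisation density until the native ligand's KD plateaus, and run a non-cleavable analogue alongside. Sparse surfaces give less signal, but they bring cA4 into agreement with its analogue, 2′F-cA4, whose KD is independent of density.

Confirm the analogue's resistance to cleavage by HPLC. As starting conditions, couple protein at 1000, 500, 250, 125, 62.5 and 31.25 nM in pH 5 acetate to separate NHS/EDC-activated surfaces, then block with 1 M ethanolamine, pH 8, for 7 min. Run single-cycle kinetics with each ligand at eight concentrations rising threefold to 189 nM, using 120 s association and 600 s dissociation at 30 μl/min. Double-reference, fit 1:1 and plot KD against immobilisation level.

Dense random coupling lets neighbouring molecules assemble into an active nuclease, which cleaves the bound ligand. A 1:1 fit assumes that the ligand stays chemically unchanged, so product release reads as dissociation and inflates the KD. The analogue escapes this because fluorine replaces the 2′-hydroxyl needed for cleavage. Dilution separates the neighbours, so it works whether or not crowding also affects binding of intact ligand.

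To check a different system, run both ligands on one dense and one sparse surface, and keep diluting if only the native KD falls on the sparse one. If both shift, investigate mass transport or avidity; if neither shifts, accept the KD when they agree, and otherwise test for density-independent cleavage or altered analogue binding.

The effect is established for Sulfurihydrogenibium CalpL with cA4 on amine-coupled CM5 chips at 25°C. Tethering this protein through a biotinylated cysteine opposite the binding pocket is a workable alternative that gives the same tight KD. Other oligomerising enzymes and other biosensors are untested, so treat their single-density values as unchecked rather than wrong.

For a protein that assembles to cleave its ligand, run a density series by default, and report the native ligand's low-density plateau alongside the analogue's KD.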